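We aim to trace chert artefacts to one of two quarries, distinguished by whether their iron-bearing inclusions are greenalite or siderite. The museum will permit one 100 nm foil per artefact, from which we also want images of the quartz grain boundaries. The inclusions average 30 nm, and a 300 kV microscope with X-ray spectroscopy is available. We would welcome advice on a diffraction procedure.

Your evidence of origin is a tiny crystal buried in a material that both sources share. Whenever a beam must pass through an enclosing lattice, that lattice can overwhelm the signal of interest and redirect some of it to new positions. Here an inclusion fills only about 1% of the volume in a 200 nm selected area. Masking the known quartz spots would leave the doubly diffracted ones, and artefacts could go unassigned or be matched to the wrong quarry. With such scarce material you will be tempted to minimize exposure, which keeps the quartz diffracting.

I recommend damaging it deliberately. Experience with chert foils at 200–300 kV is that quartz becomes amorphous ahead of both minerals, although the cause is not known. The change is permanent, so take your grain-boundary images and calibrate first, and rehearse on quarry material.

Save a starting pattern, then expose the inclusion and all the quartz in the selected area at normal imaging brightness. Condense slowly if nothing happens, stopping short of a focused probe. Once the quartz spots have faded into a halo near 4 Å, record and index several grains. Assign siderite from 3.59, 2.79, 2.35 and 1.73 Å, and greenalite from edge-on plates showing the 7.2 Å basal spacing together with the roughly 23 Å superlattice.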